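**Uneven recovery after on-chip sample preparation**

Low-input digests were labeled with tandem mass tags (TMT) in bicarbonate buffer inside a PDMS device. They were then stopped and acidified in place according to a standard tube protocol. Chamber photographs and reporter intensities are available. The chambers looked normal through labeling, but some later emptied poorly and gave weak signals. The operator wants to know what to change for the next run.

This pattern can arise when hydroxylamine quenching is followed by formic acid within PDMS, producing obstructive bubbles and darkened channels. Look for both in the photographs taken after acidification.

Replace the quencher before altering pressure or blaming bicarbonate, which can stay. Add one third of the reaction volume of 200 mM Tris (pH 8), and shake for an hour to allow for slow mixing. Then double the volume with 10% formic acid.

The mechanism and extent of sample loss remain uncertain, so verify that a blank stays clear with the revised sequence.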